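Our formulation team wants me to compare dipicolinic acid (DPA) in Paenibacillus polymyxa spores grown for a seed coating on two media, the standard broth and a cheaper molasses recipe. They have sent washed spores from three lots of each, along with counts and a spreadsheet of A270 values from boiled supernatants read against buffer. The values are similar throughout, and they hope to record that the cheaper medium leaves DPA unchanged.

I cannot assume these lots carry the same amount of other UV-absorbing material. A supernatant can read high before any boiling, even when the spores hold next to no DPA. That behavior is known in Clostridium difficile mutants and may not occur here, but nobody has validated A270 for our lots.

Each lot must therefore supply its own baseline. I'll prepare twin tubes of roughly 2 × 10^7 spores in 1 ml, give one an hour of boiling and the other an hour at 37°C, and centrifuge them. I'll record both absorbances and the gain on boiling.

For confirmation, I'll mix 10 µl of every supernatant into 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, wait 15 minutes, and measure 545 nm emission under 270 nm excitation. Using standards in that buffer, I'll multiply the boiled-minus-unboiled concentration by extract volume and divide by spore number. Medium residues might affect fluorescence too, so I'll check that added DPA is recovered. If it is, the team gets the terbium figures.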